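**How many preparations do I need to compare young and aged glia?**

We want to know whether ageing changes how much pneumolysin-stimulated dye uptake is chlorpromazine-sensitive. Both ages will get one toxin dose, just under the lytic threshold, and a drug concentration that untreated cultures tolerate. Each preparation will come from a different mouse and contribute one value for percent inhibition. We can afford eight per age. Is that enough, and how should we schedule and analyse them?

**Best answer**

Pseudoreplication is the usual complaint, but one value per mouse avoids it.

Before counting animals, look at what that value assumes: that adding the inhibitor leaves the severity of the challenge unchanged. Near a tolerance limit, an otherwise harmless addition can tip cells into injury. Any resulting distortion is systematic, so replication only makes the wrong estimate more precise.

For you, injury would push apparent inhibition downward, possibly because dye leaks in or repair draws membrane inward. If one age is more fragile, you could report a switch of endocytic route when the difference is really in susceptibility to damage.

Whether age matters is unknown, but separately tolerated chlorpromazine and pneumolysin can damage glia in combination. The drug blocks uptake at a low toxin dose, then becomes ineffective and increases cytotoxicity as the dose rises. Schedule a pilot in both ages first, with several lower toxin doses and four groups at each: vehicle, drug, toxin and both. Count propidium iodide-positive and total cells during uptake. Proceed where both ages respond, stay below about 5% permeabilization and suffer nothing extra from the drug.

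Divide each trace by its starting value, then by its toxin-free control, using drug alone for the combination. Compare areas under the curves within each preparation, and use the variability at the accepted dose to decide whether eight is enough.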